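Why would anyone deliberately make an assay less responsive?

In virus-like particle experiments, stocking target cells with replication proteins strengthens the reporter but can erase the inhibitory effect of a defective genome, probably because the genomes no longer compete for scarce machinery. Leaving the cells unsupplemented allows the inhibition to show.

In a purified reaction that marks β-catenin for destruction, variants of the helper protein APC look similar because much of the substrate is marked without help. Partly inhibiting a kinase in every tube spreads them apart. Both assays discriminate better once success is harder to achieve.

**Worked case**

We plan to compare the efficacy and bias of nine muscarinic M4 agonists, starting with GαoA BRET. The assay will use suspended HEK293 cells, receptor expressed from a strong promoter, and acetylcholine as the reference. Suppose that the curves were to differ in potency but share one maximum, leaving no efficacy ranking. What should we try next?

Identical outputs from a richly supplied system may mark the limit of the assay. Abundant receptor corresponds to the extra replication proteins or the unrestrained kinase, and could let every agonist saturate the sensor. We would then credit weak compounds with full efficacy, however many replicates we added. The restraint must be applied to the system's amplification, because merely lowering agonist doses confounds efficacy with affinity.

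Full-height curves are a reasonable expectation in such assays. With the dopamine D2 receptor, GαoA BRET can raise even an agonist that appears inactive by cAMP to dopamine's maximum. Agreement among laboratories is incomplete, and the explanation remains a suspicion for M4.

Test it with a recognised weak partial agonist, which should also match acetylcholine if the sensor is saturating. Then repeat the panel with Gαi1 or arrestin at the same read time, ranking efficacy where that control falls short. For bias, obtain operational-model transduction coefficients, log(τ/KA), subtract acetylcholine's, and compare pathways.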